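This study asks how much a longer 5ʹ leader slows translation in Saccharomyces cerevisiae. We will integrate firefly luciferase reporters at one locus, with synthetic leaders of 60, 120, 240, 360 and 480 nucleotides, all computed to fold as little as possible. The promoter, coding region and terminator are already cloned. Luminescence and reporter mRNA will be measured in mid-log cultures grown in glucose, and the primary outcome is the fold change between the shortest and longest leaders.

Sequences selected against base pairing can become rich in short cytosine-rich motifs that repress yeast initiation, and longer leaders then carry more copies. Simply truncating one optimized sequence would charge their effect to length. Constructs will therefore enter the analysis only after these steps.

1. We will exclude known repressive motifs and upstream start codons everywhere, including fixed ends and junctions. Lacking a motif list, we will ban adjacent cytosines, an untested shortcut that removes both implicated motifs.
2. All leaders will share their first 45 nucleotides and start codon context, with length added between them, because changing the cap end may alter ribosome recruitment. These first two steps take priority. Their separate contributions are unresolved, so both are required.
3. We will evolve the longest leader computationally, penalizing pairing and rewarding diverse short subsequences, until a partition function over the whole mRNA shows it almost entirely unpaired. Each shorter version will be rechecked.
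4. We will tabulate composition, motif counts and adenine-rich tracts against length. Those tracts mildly enhance translation and could conceal a cost.
5. A second 360-nucleotide leader will be designed independently, with identity to the first near that of shuffled copies. Agreement will argue against sequence quirks, though not against shared design biases.
6. One control will carry a 20-base-pair hairpin far from the cap, which should cut output roughly tenfold or more if initiation requires scanning.

After confirming transcript starts, we will plot luminescence per mRNA against length. We expect a decline of about twofold, although that benchmark rests on one reporter under normal growth. A much steeper fall, a plateau or a rebound will trigger a motif search and redesign of suspect segments at constant length. A shallow decline will suggest that scanning is not rate limiting, without distinguishing diffusion from motor-driven movement.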